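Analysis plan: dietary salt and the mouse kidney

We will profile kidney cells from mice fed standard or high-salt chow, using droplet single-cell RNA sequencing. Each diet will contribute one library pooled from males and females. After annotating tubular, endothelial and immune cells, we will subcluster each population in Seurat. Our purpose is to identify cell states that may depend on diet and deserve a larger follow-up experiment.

The customary first move would be to correct for ambient RNA and exclude mitochondrial, ribosomal, sex and dissociation genes. That can leave a library-wide rise in Cmss1 and Cdk8, which can distort subclusters and would look like a diet effect here. The rise is known in mouse cortical glia from non-carrier littermates of SOD1(G93A) animals, profiled with 10x 3' v3.1. For kidney, that is a reason to check.

1. We will plot both genes by library within every major cell type. Where both are flat, the usual list suffices, but our default will be to exclude them because doing so costs little.

2. We will store our usual exclusions in `exclude` and verify all symbols against our annotation. We will also add Gm42418 and Malat1, noncoding RNAs that can contribute unwanted variation. This list is workable, though not shown to beat others.

3. For each population, we will run the following between feature selection and PCA, leaving the counts intact.

```r
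exclude <- c(exclude, "Cmss1", "Cdk8", "Gm42418", "Malat1")
VariableFeatures(kidney_subset) <- setdiff(VariableFeatures(kidney_subset), exclude)
```

4. Should clusters still separate by library, we will seek genes moving in the same direction in all major cell types, beginning at an absolute log2 fold change above 1. We will first try excluding scattered, unrelated hits. Coherent programs, such as an interferon response, may be real and will stay.

5. We will assign sex from Xist and Y-linked counts. Any small, stress-marked cluster restricted to one sex in one library will be removed and its removal reported. We will not automatically discard cells of unclear sex. They tend to be low quality, but in glial data that filter can cost about a third of the cells.

Because diet, animals and preparation vary together, we will reserve any claim that salt regulates Cmss1 or Cdk8 for a follow-up with replicate libraries.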